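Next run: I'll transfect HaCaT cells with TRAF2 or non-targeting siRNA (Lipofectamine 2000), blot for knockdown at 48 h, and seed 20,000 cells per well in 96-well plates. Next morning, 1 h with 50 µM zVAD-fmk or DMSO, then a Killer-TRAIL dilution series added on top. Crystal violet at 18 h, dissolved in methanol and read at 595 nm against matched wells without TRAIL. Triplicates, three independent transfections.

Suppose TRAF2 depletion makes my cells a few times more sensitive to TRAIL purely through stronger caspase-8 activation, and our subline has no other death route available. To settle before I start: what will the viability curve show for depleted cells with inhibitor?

Crystal violet reports the protein and DNA still attached after washing, so your curve falls only if TRAIL leaves less material than in the matched wells. Apoptotic HaCaT cells round up and wash away, and that detachment depends on caspases. With no other death route, blocking caspases should keep them on the plate.

The main way to get a falling curve anyway is incomplete inhibition, since stronger caspase-8 activation might let some apoptosis through and mimic caspase-independent death. However, zVAD-fmk is irreversible, reacts readily with caspase-8 and also inhibits the executioner caspases downstream. An hour at 50 µM is a generous treatment, and because you add TRAIL on top, the inhibitor stays in the well. Even an equal-volume addition leaves 25 µM. For a few-fold sensitisation to break through, the block would have to be marginal already, which is unlikely at that dose over 18 hours. Any leak should appear as a small dip at the highest TRAIL doses.

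Something could also hide a loss. At 20,000 cells per well, the monolayers may be near confluence by staining, so survivors could fill small gaps and mask a few percent of death. That wouldn't conceal substantial killing, and your DMSO series will show that the stain registers it. Any effect of knockdown or zVAD alone on growth divides out against the corresponding wells without TRAIL.

Expect an essentially flat curve near 100% for depleted cells with zVAD, overlapping the non-targeting cells with zVAD. The sensitisation will appear in the DMSO arm, as a few-fold shift towards lower TRAIL doses. A substantial, dose-dependent fall despite the inhibitor isn't what your scenario predicts, and would be a reason to revisit the assumption that no other death route is available.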